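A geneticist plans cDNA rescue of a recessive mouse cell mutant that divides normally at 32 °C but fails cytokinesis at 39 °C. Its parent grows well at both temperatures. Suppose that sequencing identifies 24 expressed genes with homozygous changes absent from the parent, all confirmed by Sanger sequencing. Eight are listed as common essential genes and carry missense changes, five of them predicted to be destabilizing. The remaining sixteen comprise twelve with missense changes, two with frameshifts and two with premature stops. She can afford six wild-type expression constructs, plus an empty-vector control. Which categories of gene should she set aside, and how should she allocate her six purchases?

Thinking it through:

What is the obvious bet? A temperature-sensitive mutant suggests an essential protein that folds at 32 °C and fails at 39 °C. That points to the five destabilizing changes. Frameshifts and stops would be discarded, since they should break a protein at either temperature.

But must the protein itself be sensitive to heat? No, I only know that division is. Suppose a mutation removes a protein that steadies the contractile ring or midbody. The remaining machinery might cope at 32 °C and fail at 39 °C. The parent would grow at both temperatures. The defect would be recessive, and cDNA would rescue it. That fits every fact given.

Is this a serious rival here? I think so. Cytokinesis uses partly overlapping actin regulators, anchors and membrane trafficking proteins, so a loss can stay hidden until the cell is stressed. The four truncations are also the changes most likely to abolish function. They could be passengers, but so could the missense changes. A predicted drop in stability is weak evidence of a thermal switch, and most essential genes have no direct role in cytokinesis.

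What about the other fifteen missense genes? They have weaker odds individually. Still, any could have lost function, and a known role in cleavage would outweigh a stability score. I am confident that no category can be excluded, though much less sure which holds the cause.

She should set no category aside outright. My default is three constructs for truncated genes and three for essential genes with destabilizing changes. Within each group, she should choose by links to cytokinesis, favoring truncations that remove important domains. If any remaining gene is a clear cytokinesis factor, it should replace the weakest of those six.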